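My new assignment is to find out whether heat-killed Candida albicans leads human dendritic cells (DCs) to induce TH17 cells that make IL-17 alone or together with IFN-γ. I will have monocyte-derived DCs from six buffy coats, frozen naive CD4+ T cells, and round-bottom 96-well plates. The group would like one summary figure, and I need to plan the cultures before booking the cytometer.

The IFN-γ+ share of IL-17+ cells depends on how long the DCs are primed: near three quarters at 3 h, and near a fifth at 48 h. If I simply added T cells the same afternoon, I would be crediting the yeast with a consequence of my timetable. DCs primed that briefly don't provide enough active TGF-β to curb IFN-γ.

I'll therefore start the 48 h priming on Wednesday at noon and the 3 h control on Friday at nine. At noon on Friday, both get identical washes and T cells at 1:1. Five days takes me to Wednesday for staining.

Before I say Candida causes co-production, I need to see whether 20 ng/ml active TGF-β1 undoes it in the 3 h wells, where I expect about a fifth to remain. For the opposite test, extra 48 h wells get 5 µg/ml anti-TGF-βRII, which should give about two thirds.

I'll run all four conditions for every donor and plot total IL-17+ frequency beside the co-producing share, with priming times on the axes.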